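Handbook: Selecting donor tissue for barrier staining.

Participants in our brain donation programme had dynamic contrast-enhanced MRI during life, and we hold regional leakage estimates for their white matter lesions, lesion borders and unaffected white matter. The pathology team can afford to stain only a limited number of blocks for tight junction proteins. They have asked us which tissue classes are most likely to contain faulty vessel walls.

The usual shortlist follows the Patlak slope (PS), but this mixes wall permeability with the amount of wall present.

1. Mask out cerebrospinal fluid and fit regional mean curves, which limits contamination and noise. Save PS and the plasma volume intercept, vp.
2. List vp by tissue class. Some labs find it raised in lesions and borders while others find it lowered, so check our donors.
3. Graph PS against vp, because adjustment needs overlapping values and roughly parallel, straight trends.
4. Run `mmrm(PS ~ tissue + vp + us(tissue | donor), data = d)` with and without vp. Send pathology both sets of contrasts, their confidence intervals and the vp results, so they can see what depends on adjustment.
5. Prioritise classes whose excess persists, with unaffected tissue as a control. Persistence points towards leakier walls, though it cannot confirm them.
6. Reserve lesion blocks even if their excess disappears. Where vessels are fewer and wider, vp exaggerates surface, and adjustment can mask the defect being sought.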